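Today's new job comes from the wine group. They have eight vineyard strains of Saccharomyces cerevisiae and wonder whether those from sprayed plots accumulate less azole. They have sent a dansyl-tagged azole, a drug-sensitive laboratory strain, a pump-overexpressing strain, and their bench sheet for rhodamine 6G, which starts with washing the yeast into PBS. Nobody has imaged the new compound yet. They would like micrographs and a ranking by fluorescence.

I cannot assume that bench sheet will carry over. In Candida albicans, coumarin-tagged azoles can fail to stain in PBS even with glucose, yet separate susceptible from high-efflux cells in rich medium. Growth is the suspected requirement. If this yeast behaves similarly, buffer would make every strain seem to exclude the drug.

That evidence is slim, and both my species and my fluorophore differ, so I will first try the two controls in PBS, PBS with 2% glucose, and YPAD. For YPAD, I will dilute overnight cultures 1:50 and shake for two hours at 30 °C. Each condition gets 1 µM probe for two hours, then PBS washes.

Whichever medium separates the controls is the one I will use, at the lowest clearly visible dose. I also need a time course, because an active azole can promote its own uptake, probably by injuring membranes. I will rank background-subtracted intensities from independent runs before any late surge, provided the sensitive control stains. Claims about efflux or resistance must wait for rhodamine assays and minimum inhibitory concentrations.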